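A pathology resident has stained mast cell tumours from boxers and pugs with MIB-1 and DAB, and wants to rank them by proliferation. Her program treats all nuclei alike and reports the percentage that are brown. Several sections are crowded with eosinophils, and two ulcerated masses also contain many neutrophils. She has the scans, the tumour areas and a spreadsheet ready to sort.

Question 1. Granulocytes do not divide, so must they lower her scores?

No. They often take up weak, nonspecific stain that the program calls positive. Whenever they score positive more often than tumour cells do, the percentage rises. Most mast cell tumours proliferate slowly, so her inflamed cases could easily rank too high.

Question 2. What should she rank by?

She should use strongly positive nuclei divided by tumour area in mm², with ulceration excluded. Dividing all brown nuclei by area would retain the false positives. She can measure mean DAB in each nuclear centre and initially define strong as below 70, where 0 is darkest and 255 is lightest. She should then adjust that limit on inflamed sections until granulocytes drop out and clearly labelled tumour nuclei remain.

Question 3. How far can she trust the new order?

It is probably less biased, but it misses pale proliferating cells, and confirming cell identity requires KIT/Ki-67 double labelling. She should keep the percentages, compare with manual counts and flag markedly inflamed cases as unreliable.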